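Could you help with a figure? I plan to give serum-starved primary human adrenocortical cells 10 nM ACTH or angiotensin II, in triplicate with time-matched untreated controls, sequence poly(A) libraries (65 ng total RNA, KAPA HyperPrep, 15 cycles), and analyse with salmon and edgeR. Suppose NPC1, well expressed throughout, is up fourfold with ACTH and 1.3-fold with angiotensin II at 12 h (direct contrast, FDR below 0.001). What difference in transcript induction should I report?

I picture the cells after serum withdrawal, deprived of lipoprotein cholesterol and adjusting their sterol-handling genes. NPC1 could drift for that reason alone. But the untreated cells sit through the same starvation, handling and 12-hour wait, so that drift is already in the denominator. If ACTH then drains cholesterol into steroid production and this helps raise NPC1, that is still part of the response to ACTH.

Next I follow the hormones. Within minutes, ACTH raises cAMP, while angiotensin II triggers calcium and protein kinase C signalling. Over the following hours, angiotensin receptors desensitize and peptidases can wear down either peptide. Could the angiotensin-treated cells have responded strongly and already settled back? They could have peaked earlier, which would matter for a claim about maximal induction. It would not alter a comparison of transcript abundance 12 hours after a single dose, because fading signalling is part of what those cells experience.

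Finally, I consider harvest and amplification. A brief wash followed by prompt lysis leaves little time for this mRNA to change, so the measurement should capture its 12-hour state. Fifteen cycles from 65 ng may add duplicates and noise among rare transcripts, but NPC1 is well expressed and has the same sequence in every library. To erase the result, amplification would have to favour it about threefold specifically in the ACTH samples, and I see no reason for that.

I would report that NPC1 induction at 12 hours was about 3.1-fold greater with ACTH than with angiotensin II, since 4 divided by 1.3 is 3.1, a log2 difference of about 1.6. In the figure, I would show the fourfold and 1.3-fold changes against time-matched controls, with replicate points and the direct contrast's FDR below 0.001. The legend should specify 10 nM hormone and serum-starved cells.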